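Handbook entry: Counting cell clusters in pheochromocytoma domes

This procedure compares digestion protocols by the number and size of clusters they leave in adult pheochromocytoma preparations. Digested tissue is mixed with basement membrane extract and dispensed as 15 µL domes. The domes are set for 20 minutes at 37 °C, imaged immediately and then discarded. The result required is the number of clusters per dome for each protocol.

Whole-well imaging matters when these cells are cultured for weeks, because they can migrate and form organoids outside the matrix. These domes have only just set, so the cells are still where they were dispensed and ordinary dome imaging is correct.

1. Capture each dome's full width and depth, because clusters lie at different heights.
2. Apply one size threshold throughout, so that the protocols are comparable.
3. Count and measure each cluster once, since it may span several planes.
4. Report the results as plated aggregates per dome, because nothing has had time to grow.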